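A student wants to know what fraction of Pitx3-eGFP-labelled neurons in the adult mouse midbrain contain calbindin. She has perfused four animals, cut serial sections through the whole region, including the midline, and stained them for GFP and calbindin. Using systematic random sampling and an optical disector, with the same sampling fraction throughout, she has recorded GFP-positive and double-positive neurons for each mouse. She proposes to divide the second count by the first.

Suppose the tissue holds N labelled neurons, of which a fraction t contain calbindin. Let these enter the data with probability a, and the others with probability b. The expected counts are Nta and N(1−t)b, giving an observed fraction of approximately

s = ta/[ta + (1−t)b].

Rearranging gives the relative recovery:

a/b = [s/(1−s)]/[t/(1−t)].

After adult dissociation and sorting, recovery can differ severalfold between subtypes. Pitx3-labelled neurons low in dopamine transporter, roughly half of them non-dopaminergic, can then dominate a pool. A dopamine reference made that way needs a second identity marker and comparison with tissue.

Here the neurons were counted in sections. None had to survive isolation, and uniform disector sampling gives each the same chance of inclusion regardless of size or position. Thus a = b, and s estimates t directly. Her question concerns reporter-labelled neurons, so GFP also defines the right denominator.

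She should divide double-positive by GFP-positive counts for each mouse as proposed, then report the mean and spread across the four animals.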